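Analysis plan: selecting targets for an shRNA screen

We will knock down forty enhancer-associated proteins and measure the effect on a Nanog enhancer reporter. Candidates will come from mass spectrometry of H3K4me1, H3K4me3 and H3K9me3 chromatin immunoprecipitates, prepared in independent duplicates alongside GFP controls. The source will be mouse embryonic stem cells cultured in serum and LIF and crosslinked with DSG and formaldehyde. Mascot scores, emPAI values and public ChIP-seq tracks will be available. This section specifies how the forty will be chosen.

A first-place H3K4me1 score will not be enough to earn a place. In cells prepared this way, the PRC2 subunits Suz12, Ezh2, Jarid2 and Mtf2 can favour H3K4me1 narrowly despite being promoter-bound by ChIP-seq. Selection by top mark alone could therefore spend a tenth of the library on one promoter complex.

**Eligibility.** Duplicate emPAI values will be averaged. A protein must have a Mascot score of at least 50 in one or more mark ChIPs, and its best average must be at least fivefold over each GFP control and threefold over at least one other mark. Cytoplasmic and cytoskeletal proteins will be removed. The leading mark will set a working class of enhancer (H3K4me1), promoter (H3K4me3) or heterochromatin (H3K9me3).

**Annotation.** The threefold criterion can be met against H3K9me3 alone, so it does not guarantee separation of the two H3K4 marks. Every candidate will therefore carry its H3K4me3/H3K4me1 ratio, and all Polycomb subunits will be tagged by identity.

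**Quality gate.** In each replicate, we will set the PRC2 ratios against those of promoter-bound Polr2a and enhancer-bound Esrrb. Should Polr2a and Esrrb fail to separate, selection will pause while we troubleshoot the immunoprecipitations.

**PRC2.** A distinct H3K4me3 preference will stand as a promoter call. A near tie or any H3K4me1 preference will be referred to ChIP-seq, which will determine the class. Without a usable track, the enhancer call will be withheld. Several subunits leaning the same way will count as one piece of evidence.

**Other narrow results.** In the absence of an accepted threshold, our initial definition of a near tie will come from the margins of any working classes that the public tracks contradict. Proteins within that range will be listed as ambiguous unless ChIP-seq resolves them.

**Selection.** The library will be filled from the remaining proteins with a clear H3K4me1 lead, together with narrow cases that ChIP-seq places at enhancers.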